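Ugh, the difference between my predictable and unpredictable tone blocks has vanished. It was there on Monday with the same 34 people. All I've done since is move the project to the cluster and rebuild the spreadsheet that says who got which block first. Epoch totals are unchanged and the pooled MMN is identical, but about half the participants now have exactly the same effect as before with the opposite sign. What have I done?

You have almost certainly swapped the condition labels for about half your participants when rebuilding the spreadsheet. That reverses their effects exactly, cancels the group difference, and leaves the epoch totals and pooled MMN untouched. Your recordings should be fine.

List the people who flipped beside their block order and look for these patterns:

- If they come from both order groups, the rows are probably misaligned with the IDs. You may have sorted one column alone, or the cluster may list files differently (1, 10, 11, 2) while the script matches by position. Join on participant ID instead.
- If they make up exactly one counterbalancing group, everyone is getting the same order. Look for a filled-down column, or changed codes, capitals or trailing spaces that trigger a default. Make unrecognised values raise an error.

If Monday's spreadsheet survives, run it on the cluster. Getting the effect back implicates the new sheet, while the same flips implicate how the script reads or matches it.

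Then verify all 34 orders against the presentation logs, since Monday's version could be the wrong one. If the logs are missing, the tone triggers should reveal which block was predictable. Have the script derive its labels from those records rather than flipping signs by hand.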